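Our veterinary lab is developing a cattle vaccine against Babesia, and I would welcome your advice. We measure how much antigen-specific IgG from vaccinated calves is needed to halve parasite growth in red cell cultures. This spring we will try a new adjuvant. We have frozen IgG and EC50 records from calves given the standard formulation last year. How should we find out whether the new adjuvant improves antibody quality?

Antibody potency per microgram can depend on the cohort of animals as well as the vaccine. In rabbits, identical vaccination can yield EC50s two- to threefold apart. That rests on little evidence, and the size in calves is uncertain, but retesting last year's IgG cannot remove any such difference.

Give the standard formulation again this spring. Randomize one intake of calves among the new adjuvant, the original regimen and negative controls, on one farm, with the same interval from last dose to bleed. Measure specific IgG for everyone together, balance groups across culture plates, and fit one EC50 per calf. Judge the adjuvant by the geometric mean ratio between this spring's vaccine groups, with its confidence interval.

Run last year's samples individually as a separate group. A departure from their recorded values suggests assay drift or storage damage. If they hold steady but differ from the new standard group, you have a sign of cohort or lot effects in your calves. Without that new group, call the result exploratory.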